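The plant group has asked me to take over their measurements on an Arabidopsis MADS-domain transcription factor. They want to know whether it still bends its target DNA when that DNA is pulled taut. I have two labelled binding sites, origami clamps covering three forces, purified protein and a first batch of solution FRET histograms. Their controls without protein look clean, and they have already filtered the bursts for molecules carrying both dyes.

A mid-efficiency population can appear when protein and an origami carrier share a sample, without representing bent DNA. It can pass two-dye filtering, and it leaves protein-free controls untouched. Nothing I have been handed tests for it.

The decisive experiment is therefore protein on carrier-free DNA. I will run both labelled sites as plain duplexes and on origami, with and without the factor, using identical buffer, concentrations and burst criteria. The duplexes tell me where each site's straight and bent peaks lie. A modest real bend could land mid-histogram, so I must not reject anything by position.

Next I will cut the spring strand to make a zero-force clamp, which separates being on origami from being pulled.

Then I will line up all the conditions, with a second protein if one is available. Density that the duplexes lack, but that runs through every protein-containing clamp sample, gets treated as background. If the duplexes have it, or it trends with force or added factors, I will not constrain it. I would look at the dyes, a true intermediate, or exchange about as fast as a burst or faster.

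For the background case, blanks get one Gaussian. Protein samples get straight and bent Gaussians plus a middle one, its area fixed from normalised histograms whose outer peaks stand well apart. Dropping it could skew those peaks, and freeing it could steal their events.

I will report f = A_bent/(A_bent + A_unbent). Including a background share m would add m(1 − f), so a hypothetical 10% background would turn 5% bending into nearly 15%. That could wrongly suggest the factor withstands tension.

Finally, I will examine residuals throughout and see whether the answer holds as I vary the fixed area. The write-up will show the component and controls, and say that its origin is unknown and that peak overlap makes areas less certain.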